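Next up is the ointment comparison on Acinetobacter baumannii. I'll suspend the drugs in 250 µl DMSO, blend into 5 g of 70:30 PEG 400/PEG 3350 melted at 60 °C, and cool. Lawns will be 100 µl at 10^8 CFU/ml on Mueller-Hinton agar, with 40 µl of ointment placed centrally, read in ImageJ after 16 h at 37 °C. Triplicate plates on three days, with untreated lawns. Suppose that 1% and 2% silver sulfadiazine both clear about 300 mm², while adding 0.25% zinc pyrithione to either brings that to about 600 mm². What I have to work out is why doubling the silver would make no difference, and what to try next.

A clear area of 300 mm² corresponds to a radius of about 10 mm, and 600 mm² to about 14 mm. Those edges mark how far an inhibitory concentration travels before the lawn establishes itself, so they depend on dissolved drug rather than the total applied.

Identical zones could arise if the shared base were responsible, and untreated lawns do not test that. However, 40 µl contains roughly 40 mg of PEG and 2 µl of DMSO. Spread through the approximately 1.2 ml of agar beneath the smaller zone, these give roughly 3–4% PEG and under 0.2% DMSO. Osmotic inhibition would need several times more PEG, and solvent toxicity far more DMSO. The base might suppress growth directly beneath the spot, but is unlikely to clear a 20 mm circle.

Solubility offers a better explanation. Each spot contains roughly 0.4 or 0.8 mg of silver sulfadiazine, which dissolves very sparingly in water. As the PEG disperses, both doses leave excess solid, maintaining about the same dissolved concentration. Chloride and organic ligands in the agar further restrict free silver. Zone size also grows only roughly logarithmically with source concentration, making any residual difference small.

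Zinc pyrithione supplies a separate diffusing inhibitor that is not subject to this ceiling. It might enhance silver's action, but could equally produce the 600 mm² zone alone, so the larger area does not establish synergy.

The likeliest reading is that silver delivery is already saturated at 1%, so doubling it adds reservoir without extending its reach. Next, titrate silver sulfadiazine downward through 1, 0.3, 0.1, 0.03 and 0.01%, with and without 0.25% zinc pyrithione, including pyrithione alone and the PEG/DMSO base. Zones should eventually shrink in the silver-only series. If the combination outperforms pyrithione alone, follow with a broth checkerboard and time-kill assay to test for synergy.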